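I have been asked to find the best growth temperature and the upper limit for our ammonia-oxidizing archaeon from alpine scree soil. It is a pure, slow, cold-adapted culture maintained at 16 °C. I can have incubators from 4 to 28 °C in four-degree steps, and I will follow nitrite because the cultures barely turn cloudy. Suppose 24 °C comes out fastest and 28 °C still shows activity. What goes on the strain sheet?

Neither number can go on it yet. A cold-adapted soil archaeon can make nitrite fastest at a temperature where it then slows with every transfer, and a few degrees warmer it can nearly stop after one. Metabolism can outlast sustainable growth. This is known from one strain in one medium, so for ours I will treat the first ranking as provisional. Passaging could lower my answer by about 3 °C.

First I will start triplicates at all seven temperatures from one culture, dark and unshaken, in our usual medium with 1 mM ammonium. I will measure nitrite colorimetrically and take rates from the straight portions of semi-log plots. The cold incubators need booking for a year or more, and the 4 °C bottles may not finish even then.

The transfers matter most. When the 24 and 28 °C cultures reach 600–700 μM nitrite, I will move 20% v/v into fresh medium at the same temperature, then repeat. I will budget for three passages in total, since the decline can continue beyond the second, although three does not prove lasting stability. Any temperature where rates keep falling is out, both as the optimum and as evidence for the upper limit.

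The cause of the slowdown is unknown. Heat damage might build too slowly to show in the roughly 2.3 doublings of one batch. Alternatively, transferring warm cultures late or sampling clumps unevenly might make me reject a good temperature. If the trend is doubtful, I will transfer well-mixed triplicates at 24 and 16 °C with matched nitrite and dilution. Slowing only at 24 °C sends me to 20 °C, slowing at both sends me to the medium and handling, and steady rates at both call for one confirming passage.

I will prepare medium for the transfers now and enter the fastest temperature whose rates hold as the optimum.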